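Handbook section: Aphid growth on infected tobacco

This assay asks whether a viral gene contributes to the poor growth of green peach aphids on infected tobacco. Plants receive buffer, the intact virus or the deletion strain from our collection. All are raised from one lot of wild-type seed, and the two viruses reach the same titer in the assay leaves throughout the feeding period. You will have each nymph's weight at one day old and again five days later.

1. Check the host and the titers first. When a host mutation is used to bring a weak virus up to full titer, it can also switch aphids from feeding less to being poisoned. Weights cannot reveal that switch, so such designs need feeding recordings and a recovery test on healthy plants. Here the titers already match in wild-type tobacco, so proceed with the ordinary comparison.
2. Calculate each nymph's relative growth rate as (ln final weight − ln initial weight)/5. This allows for differences in starting size.
3. Include at least 24 nymphs per treatment, because individuals vary. Account for shared plants in the analysis, since nymphs on one plant are not independent.
4. Compare each virus with buffer to establish its effect, then compare the viruses directly, with confidence intervals. Better growth under the deletion strain implicates the deleted region. Equally poor growth, precisely estimated, means that the region is not needed for the growth penalty.
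5. Name the cultivar, virus strain and aphid clone in your report, because other combinations may behave differently.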